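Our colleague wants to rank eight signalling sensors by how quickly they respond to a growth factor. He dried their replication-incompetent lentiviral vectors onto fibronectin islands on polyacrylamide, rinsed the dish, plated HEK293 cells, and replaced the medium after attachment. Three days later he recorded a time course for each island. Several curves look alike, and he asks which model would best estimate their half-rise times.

Before fitting, establish that each island holds one sensor, since mixtures would blur the ranking. Both washes can spread constructs between islands, whereas undisturbed vector mostly stays put. He should repeat the preparation, plating straight onto the dried print, resting it for 30 minutes at room temperature, and incubating it without changing the medium. The rinse penalty is unquantified, and similar curves could be genuine. He can check by comparing the fraction of fluorescent cells on vector-free islands in washed and unwashed dishes from one print run.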